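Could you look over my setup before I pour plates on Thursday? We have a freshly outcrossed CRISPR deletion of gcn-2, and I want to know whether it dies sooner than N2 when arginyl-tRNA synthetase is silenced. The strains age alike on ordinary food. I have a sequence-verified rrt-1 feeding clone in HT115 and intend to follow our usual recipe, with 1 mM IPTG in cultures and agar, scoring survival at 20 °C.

Hold off on the big batch until you have chosen the IPTG dose. At 1 mM, rrt-1 RNAi can kill both strains equally fast, probably because GCN-2 can compensate only while enough synthetase remains. You could get matching curves from a mutant that really is more sensitive.

Make 0.25 mM your provisional condition, and pilot it on N2 beside 0.1 and 1 mM. Use one induction time, such as three hours, and one bacterial density. Lower the IPTG in the agar to match, since your usual plates could bring strong knockdown back. Put worms on at late L4 to avoid larval arrest.

Keep the condition that takes about 15–20% off N2's mean lifespan. A loss near 40% can conceal the phenotype. Few doses have been examined, and those were in liquid culture, so let your pilot decide.

Then run both strains on RNAi and equally induced empty vector, preferably at two doses. Apply a log-rank test to the treated groups, compare their values of 1 − (RNAi mean lifespan / vector mean lifespan), and verify comparable rrt-1 depletion by qRT-PCR.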